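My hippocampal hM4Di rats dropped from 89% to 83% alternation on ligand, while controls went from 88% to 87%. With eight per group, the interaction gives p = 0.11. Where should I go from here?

I'd treat this as inconclusive and retest with a harder task, starting with maze rotation. A five-point difference is plausible for partial hippocampal inhibition, but your interval runs from roughly no effect to an eleven-point deficit. A significant drop in the hM4Di group alone wouldn't replace the interaction.

These are the likeliest limitations, in order:

- The task may be too easy. On a stationary maze, rats may compensate using the look and feel of the arms, even after wiping. Use a cross maze blocked to form a T, and rotate it unpredictably by 90 or 180 degrees either way between sample and choice, with the rat lifted out. Reset the block, keep the start fixed in the room, and reward the room location opposite the sample. Give at least four drug-free sessions first, checking that controls stay well above chance, then test both versions with matched delay and handling.
- The delay may be too short. If rotation shows little, interleave your current delay with longer ones, such as 30 and 60 seconds, keeping controls around 75 to 80%. A deficit that grows with delay would be much more convincing.
- There may be too few trials. With 20 trials, sampling noise alone is about eight points per score. Aim for four ligand and four vehicle sessions per rat on each version, counterbalanced, run blind and at least 48 hours apart.
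- Expression may be patchy. Plot each rat's ligand minus vehicle score now. A few large drops among unchanged rats would hint at uneven coverage, which you can check with blind histology later, while a small drop in everyone points toward the task or dose.
- Dosing may be marginal. If you're using CNO at 1 mg/kg, try 3 mg/kg about 30 minutes beforehand in both groups.

Before running more, write down the number of sessions, the exclusion rules and the primary comparison. I'd use the group by ligand interaction on rotated trials, in a trial-level logistic mixed model with a random intercept and ligand slope for each rat. Calling a deficit specific to rotation also requires the three-way interaction with task. Report it as a follow-up, since adding data until p crosses 0.05 inflates false positives.

If the effect stays around five points, confirming it with the present design would take roughly 25 rats per group, and more if this estimate is optimistic. Before paying for that, check with recordings or c-Fos that the ligand changes hippocampal activity. If it does and coverage is good, report the small estimate with its confidence interval.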